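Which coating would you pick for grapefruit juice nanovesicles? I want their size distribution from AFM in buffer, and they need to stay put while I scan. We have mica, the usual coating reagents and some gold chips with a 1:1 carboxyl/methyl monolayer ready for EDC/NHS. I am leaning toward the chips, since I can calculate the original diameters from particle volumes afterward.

**Best answer:** Pick mica. Treat it with 0.01% poly-L-lysine, then 0.2% glutaraldehyde, then vesicles in amine-free buffer, for 30 minutes apiece with PBS rinses after each. Expect more particles and taller ones. Your chips probably pull membranes flat and may also break vesicles or capture mainly small ones, leaving calculated diameters as much as twofold too low. A volume calculation only works on what survives. This advice has a narrow evidence base, so compare your distribution with electron microscopy of the same juice preparation, and change coatings if the large vesicles are absent.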